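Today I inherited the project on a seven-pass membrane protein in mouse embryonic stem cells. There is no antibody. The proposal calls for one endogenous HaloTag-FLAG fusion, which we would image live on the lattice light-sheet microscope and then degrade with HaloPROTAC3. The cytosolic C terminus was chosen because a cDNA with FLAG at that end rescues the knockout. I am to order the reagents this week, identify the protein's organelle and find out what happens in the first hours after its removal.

The rescue tells me that this end tolerates FLAG well enough to function. It says little about trafficking with another 33 kDa attached. Most of the Halo fusion could sit in the endoplasmic reticulum (ER) or Golgi while a trickle reaches the proper membrane and keeps the colonies healthy. My movies would then mainly show the backlog.

So I need a FLAG-only knock-in to establish location, even though that means fixing cells. I will make it alongside the Halo line, sharing the parental stock, guide, homology arms, linker and untranslated region.

First I will map FLAG against compartment markers in that line, covering dividing and interphase cells so that I catch any temporary residence. Then I will stain untreated Halo cells beside it with the same antibody, including ER and Golgi markers. My per-cell score will be signal inside each marker mask over whole-cell signal, both corrected for background. Variation among clones will be my yardstick for a real difference. I also want long exposures for weak signal at the destination, and one blot of both lines to see whether the ratio of full-length to shorter species changes once I account for the added mass.

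If the patterns conflict, FLAG alone becomes my working answer. I will test it by moving the epitope or by mass spectrometry of fractions from untagged cells, all the more if it too looks like ER or Golgi.

A displaced Halo fusion could remain useful for removal. I would require normal untreated behavior, efficient degradation, rescue by a Halo-free copy and a matching RNAi phenotype. Otherwise I will reposition the tag or choose another system. Molecular assays will include untreated Halo cells and parental cells given HaloPROTAC3.

I am extrapolating from slim evidence with a different degron, and bulk is only a suspected cause. The paired staining will tell me whether it matters here.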